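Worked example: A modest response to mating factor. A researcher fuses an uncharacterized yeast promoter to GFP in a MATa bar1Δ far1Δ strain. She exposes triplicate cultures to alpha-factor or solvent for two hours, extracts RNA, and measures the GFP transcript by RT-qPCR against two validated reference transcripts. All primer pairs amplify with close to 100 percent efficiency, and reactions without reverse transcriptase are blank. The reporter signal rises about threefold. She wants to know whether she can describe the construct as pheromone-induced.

The meaning of a threefold rise depends on what was measured. When the readout is fluorescence per cell, pheromone can produce a rise of this size in sensitized yeast with any promoter, because responding cells accumulate more reporter protein generally. Such data need normalization to side scatter and comparison with constitutive reporters, even in a far1Δ background.

Here the readout is a transcript measured relative to other transcripts in the same extract. Protein per cell never enters that ratio, so the standard calculation applies.

For each sample, subtract the mean Ct of the two references from the GFP Ct to obtain ΔCt. Subtract the solvent sample's ΔCt from the treated sample's ΔCt to obtain ΔΔCt. Calculate the mean and confidence interval across biological replicates on this scale, then convert them using fold change = 2^(−ΔΔCt).

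If the interval excludes one, the researcher can report that pheromone induces the reporter transcript about threefold relative to the reference genes. No further correction is needed.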